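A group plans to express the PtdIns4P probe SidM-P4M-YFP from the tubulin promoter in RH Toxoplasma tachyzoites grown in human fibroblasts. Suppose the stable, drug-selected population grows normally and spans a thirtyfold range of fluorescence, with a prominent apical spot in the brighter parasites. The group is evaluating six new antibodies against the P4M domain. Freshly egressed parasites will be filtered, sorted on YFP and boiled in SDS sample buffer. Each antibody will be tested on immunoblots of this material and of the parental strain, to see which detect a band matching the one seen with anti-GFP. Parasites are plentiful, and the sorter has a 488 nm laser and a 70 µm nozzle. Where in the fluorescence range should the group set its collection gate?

The sorted parasites will be boiled and used as antigen, so what matters is how much P4M reaches each lane. The apical spot in brighter cells could reflect a real lipid pool or excess probe, and heavy expression might sequester PtdIns4P. Neither should change the denatured epitopes, and normal growth gives me little reason to fear badly damaged material.

Suppose a bright parasite holds 100,000 copies of a fusion of roughly 40 kilodaltons. Two million would supply about 13 nanograms, comfortable for a reasonable antibody. Thirtyfold less would be around 0.4 nanograms, where a usable but weak antibody might be wrongly rejected. The copy number is a guess, but the advantage of brightness holds regardless.

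Against that I have to set sorting time. Six antibodies plus anti-GFP need seven lanes, or fourteen million parasites. At 10,000 events per second, collecting the top quarter takes about an hour and a half before losses. Collecting the top five percent takes nearly eight hours. If fluorescence is spread evenly on a logarithmic scale, that buys only about forty percent more antigen per cell, which is a poor trade.

The hardware seems fine, since 488 nm excites YFP adequately and tachyzoites are tiny beside a 70 micrometre nozzle. Declining infectivity over two hours is irrelevant to a blot. Cleaved YFP would run well below the fusion, and the parental lanes will reveal cross-reacting proteins. The brightest events may include clumps or host debris carrying several parasites, but routine singlet gating handles those. Dilution matters more, because nanolitre droplets will leave the collection in roughly fifteen millilitres.

I would set the gate on the brightest quarter of single parasites, including those with the apical spot. Pellet them before adding sample buffer, and count the recovered cells so that the parental lanes receive equal numbers. I am confident this gives the six antibodies a fair test within a practical sorting session.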